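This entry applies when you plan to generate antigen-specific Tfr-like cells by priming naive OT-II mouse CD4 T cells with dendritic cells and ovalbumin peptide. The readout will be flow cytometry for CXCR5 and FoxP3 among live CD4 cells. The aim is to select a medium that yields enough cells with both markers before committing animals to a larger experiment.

1. Make TGF-β the only added cytokine in your base medium. Use 5 ng/mL with anti-IFN-γ and anti-IL-4, starting each antibody at 10 µg/mL and titrating as needed. Standard Treg and Tfh supplements are poor defaults: in antibody-activated mouse cells, added IL-2 turns down CXCR5, and IL-6 with IL-21 nearly abolishes FoxP3.

2. Have this medium present when T cells first meet antigen. On coated plates, supplying TGF-β one day later yields FoxP3+ cells with scarcely any CXCR5.

3. Run a plate-bound reference alongside. Put 4×10⁴ naive cells in 200 µL of base medium into flat-bottom 96-well plates coated with 2 µg/mL each of anti-CD3 and anti-CD28. This is the setting known to give about 40% double-positives. Multiply wells if you need more, as other densities are not established.

4. Divide the dendritic cell cultures into five replicated groups. Use base medium, base lacking TGF-β, base with 40 ng/mL IL-2, base with 10 µg/mL anti-IL-2, and base with the lab's normal IL-6 plus IL-21. Separate additions let you judge each one.

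5. Stain surface CXCR5 and intracellular FoxP3 at day 3.5, setting gates on the group lacking TGF-β. Earlier counts can mislead, since double-positives are still appearing and those formed with IL-6 and IL-21 are transient on plates.

6. Include TGF-β whenever you replate, because withdrawing it sharply reduces CXCR5 in plate-primed cells.

7. Do not assume success. Is this recipe sure to work with dendritic cells? No. It works with plate-bound antibodies, and with antigen-presenting cells it is simply the first thing to try. Your comparison identifies the highest yield, without explaining it or demonstrating suppression.

8. Decide from the counts. Should no group exceed the TGF-β-free control, verify when the TGF-β went in and that it is active. Otherwise proceed with base medium, adopting an extra only when it raises yield on repeated runs.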